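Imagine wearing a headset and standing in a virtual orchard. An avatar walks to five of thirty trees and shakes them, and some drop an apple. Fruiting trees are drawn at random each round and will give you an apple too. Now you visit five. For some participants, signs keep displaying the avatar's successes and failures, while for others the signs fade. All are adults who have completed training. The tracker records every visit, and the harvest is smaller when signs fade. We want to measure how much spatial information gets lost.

Consider two walkers. One forgets some trees and guesses. The other faithfully visits all five of the avatar's trees, including the barren ones. Both lower the mean harvest, but the second has lost no locations at all. Hiding a demonstration can push a minority of adults into that second style, however well they did in training.

You therefore have to establish who is doing what. Take each walker's rounds in which the avatar failed at least once, and calculate the fraction in which all five trees were matched. Treat half or more as habitual copying, and check neighbouring thresholds. Lucky matches are rare: someone who recalls three fruiting trees and guesses two of the other 27 matches once in 351 tries.

Now compare how common copiers are in each condition, and show the harvest gap before and after setting them aside. A collapsing gap implicates that subgroup, though what remains is no pure memory estimate, because fading changes who copies.

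Evidence for this comes from a single timed screen task, so measure the prevalence in your own orchard.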